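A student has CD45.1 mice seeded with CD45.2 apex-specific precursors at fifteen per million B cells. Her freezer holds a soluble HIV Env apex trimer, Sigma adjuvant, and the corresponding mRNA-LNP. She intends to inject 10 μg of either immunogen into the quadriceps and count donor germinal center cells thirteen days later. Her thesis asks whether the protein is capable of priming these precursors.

Donor counts reflect two requirements: the immunogen must be able to activate precursors, and delivery must present it effectively. Failure of either gives a blank. For apex trimer in Sigma adjuvant, muscle delivery can fail where the same intraperitoneal dose succeeds, so a quadriceps negative cannot establish inability.

It follows that she should give the 10 μg intraperitoneally and measure the donor fraction of splenic germinal center B cells on days 8 and 13. Quadriceps protein becomes an additional control, which also checks this narrowly documented effect in her hands.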